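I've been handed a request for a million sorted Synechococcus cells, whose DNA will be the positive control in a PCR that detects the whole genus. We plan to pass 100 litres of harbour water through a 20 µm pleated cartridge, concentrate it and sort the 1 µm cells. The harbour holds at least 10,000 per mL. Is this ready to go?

There is a cleanup before collection, and cleanups can remove wanted material along with the rubbish. That misleads when the remainder has to represent the original amount or mixture, and it hurts when material is scarce. Cartridges like mine can lose a third or more of such small cells, probably in their fibres. For an abundance survey, I would start at 35 µm and measure recovery.

But what could the loss change here? My hundred litres contain at least a billion cells, and I need a million. Losing half still leaves five hundred times the request. Nobody will infer abundance or community composition from the tube, and any Synechococcus will serve as template.

The cartridge may well keep some cells, but the requested control will be just as useful. I'll use the 20 µm cartridge, sort the million and extract their DNA.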